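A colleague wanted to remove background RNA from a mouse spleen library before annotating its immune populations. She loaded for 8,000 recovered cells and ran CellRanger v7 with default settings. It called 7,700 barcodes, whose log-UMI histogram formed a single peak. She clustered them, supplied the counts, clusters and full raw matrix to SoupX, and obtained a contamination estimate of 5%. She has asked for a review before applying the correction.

The analysis is sound, and she should proceed.

The thing to rule out in this workflow is that the caller has admitted a mass of empty droplets or damaged cells. That shows up as a count well beyond the planned recovery, together with a second peak at low UMIs. SoupX treats those barcodes as cells and can overestimate contamination severalfold. In such a library, one would use `--force-cells` a little above the expected number and then trim the remaining low peak.

Her 7,700 calls sit just under the 8,000 she aimed for and form one population. There is no surplus to cap and no trough at which to cut. Forcing 20% above her target would add 1,900 barcodes to the total, drawing on droplets that the caller had rejected. Her estimate also lies within the 0–10% commonly seen with whole cells.

She can keep the automatic calls, run `adjustCounts` on her existing SoupX object, and then normalize and cluster the corrected matrix for annotation.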